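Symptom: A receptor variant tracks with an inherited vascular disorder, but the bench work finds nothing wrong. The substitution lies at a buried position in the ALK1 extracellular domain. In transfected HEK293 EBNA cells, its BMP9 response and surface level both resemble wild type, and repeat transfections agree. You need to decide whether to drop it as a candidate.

Possible cause: Lines used for protein manufacture can conceal a defect in both readouts, perhaps by folding receptors that other cells cannot. Repeats in that line share the weakness.

Remedy: Keep the candidate. Run the same constructs, readout and timing in endothelial cells and a second, unrelated non-production host, each with benign and pathogenic controls. Accept normal function only if it passes in both. Failure in both means damaging, despite your earlier result, while a split is host-dependent.

Check: Such concealment is sparsely documented, so include the original line in parallel to exclude assay differences.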